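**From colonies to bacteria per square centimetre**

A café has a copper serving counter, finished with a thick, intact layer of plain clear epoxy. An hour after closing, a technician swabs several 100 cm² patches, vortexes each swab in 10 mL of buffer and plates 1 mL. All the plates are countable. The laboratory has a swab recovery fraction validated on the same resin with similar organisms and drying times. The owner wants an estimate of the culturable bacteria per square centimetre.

Follow a cell from the counter to the plate.

1. A patch of area A carrying D recoverable cells per square centimetre holds D × A cells.
2. The swab collects and releases a fraction e of them.
3. A fraction s of those survives the handling and can still form colonies.
4. A fraction f of the liquid is plated, so the expected count is C = D × A × e × s × f.
5. A recovery validation measures the product R = e × s. Rearranging gives D = C / (A × R × f).

The last step requires R to be the same on the sampled surface as in the validation. On bare copper, a value borrowed from an inert material can fail badly. Copper-injured cells appear to die during rubbing and vortexing, although they can recover if pressed directly onto gel. In that case s collapses, and contact plates can give 100–1,000 times more colonies than swabs, even though the two nearly agree on steel. Injury is the likely explanation rather than a proven one.

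This counter, however, is sealed under intact epoxy. The bacteria sit on resin and never touch the metal, so there is no copper injury to lower s. The laboratory also measured R on that very resin. The ordinary calculation therefore applies.

6. Insert A = 100 cm² and f = 1 mL / 10 mL = 0.1, which gives D = C / (10 × R), with R expressed as a fraction.
7. Calculate D for each patch, and report the mean and spread in colony-forming units per square centimetre, stating the swab method and the value of R.

No copper correction or extra comparison of sampling methods is needed. Multiplying these results by a factor meant for bare copper would grossly overstate the contamination.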